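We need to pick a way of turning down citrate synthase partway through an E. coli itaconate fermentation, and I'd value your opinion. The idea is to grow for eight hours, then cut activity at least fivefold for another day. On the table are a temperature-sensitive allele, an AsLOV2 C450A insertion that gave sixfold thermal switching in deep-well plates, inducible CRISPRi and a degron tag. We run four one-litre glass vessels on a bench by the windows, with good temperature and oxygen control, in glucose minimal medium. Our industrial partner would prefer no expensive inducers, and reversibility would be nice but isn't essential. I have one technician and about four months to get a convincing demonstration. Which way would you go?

I would use a temperature switch, but reconsider the target first. Itaconate is made from cis-aconitate, downstream of citrate synthase, so cutting GltA fivefold is likely to cut production too. The usual target for stopping growth while preserving that supply is isocitrate dehydrogenase (Icd).

My choice would be to put chromosomal icd under a lambda promoter controlled by cI857, grow at 37 °C, then drop to 28 to 30 °C to repress it. This needs no inducer, is reversible, and the cooler production phase suits CadA. Existing Icd will linger, so you may need an earlier shift or a weak degradation tag.

If GltA is deliberate, for example because a second citrate synthase takes over, I would rank your options this way:

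- The LOV2 insertion comes first because it already works in your hands, though sixfold leaves little margin. Wrap the vessels in foil, since hours of blue light can switch even C450A, and daylight might turn the enzyme down before your shift. Wrapped and unwrapped flasks at the same temperature will show whether yours is affected.
- A temperature-sensitive allele is the best fallback if you have a characterised one, but check that CadA tolerates the restrictive temperature. The same applies if your insertion switches off on warming.
- An inducible degron is better if temperature shifts hurt production, as it removes existing enzyme, but it takes more tuning.
- CRISPRi alone comes last because a fivefold drop by dilution needs more than two further doublings.

Spend the first month testing your existing insertion strain in flasks for itaconate production while building the icd strain. Compare them in month two, then use the vessels for the winner and its parent, each shifted and unshifted. Three independent runs with vessel assignments rotated should leave a few weeks spare.

Measure biomass, glucose, itaconate, acetate and target activity at the shift and 2, 8 and 24 hours later. Assay thermal variants at the culture temperature, since they may recover in extracts. Either knockdown can starve cells of glutamate, so try a small feed if glucose uptake collapses.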